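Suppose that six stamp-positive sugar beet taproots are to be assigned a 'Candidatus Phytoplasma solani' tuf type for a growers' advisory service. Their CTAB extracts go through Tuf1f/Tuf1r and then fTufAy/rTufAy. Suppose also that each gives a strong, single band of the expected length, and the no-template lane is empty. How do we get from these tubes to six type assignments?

A type is read from restriction fragments, and visible fragments require enough amplicon. That requirement is where beet typing often breaks down: nearly half of infected Pannonian sugar beets give little or no product in this assay and need a rerun with fusAF1/tufBR1 followed by fusAF2/tufBR1. Here, all six reactions have supplied ample product and the control is clean, so there is nothing to recover. Digest the existing products with HpaII and TaiI in separate tubes, and read them on 8% polyacrylamide against tuf-a, tuf-b and tuf-d references.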